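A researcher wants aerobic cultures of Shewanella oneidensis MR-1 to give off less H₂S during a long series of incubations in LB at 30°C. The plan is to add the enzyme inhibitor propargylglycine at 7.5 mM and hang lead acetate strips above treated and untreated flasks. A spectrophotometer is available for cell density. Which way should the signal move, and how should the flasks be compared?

A strip darkens as H₂S escapes from the culture and forms lead sulfide. What escapes is the sulfide left after the cells have both made and used it, and the prediction follows from that balance.

1. Write net release as R = P − C − L, where P is production, C is consumption and L covers other losses.

2. Adding an inhibitor gives ΔR = ΔP − ΔC − ΔL. Cutting production lowers release, whereas cutting consumption raises it. Predicting the sign therefore takes some knowledge of what the compound does in the organism.

3. Recall when that knowledge is missing. Aminooxyacetate (AOAA) is often chosen because a genome contains homologs of cystathionine β-synthase (CBS). In MR-1 those homologs are annotated as cysteine synthases, which normally consume sulfide, and 50 μM AOAA raises H₂S in aerobic LB at 30°C. Deleting cysK does so too. The likely reason for the AOAA rise is reduced consumption by CysK. An inhibitor picked by homology in this way calls for allowing either direction and following up a rise with deletion and complemented strains.

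4. Check what is going into these flasks. It is 7.5 mM propargylglycine. Aerobic H₂S in this strain comes mainly from the methionine γ-lyase MdeA, and this treatment nearly eliminates the lead acetate signal. The expectation that ΔR is negative rests on the known response of this very system.

5. Set up the ordinary comparison. Grow treated and untreated flasks together, with equal volumes and equal strip exposure times, keeping the untreated strips below saturation.

6. Subtract the signal of a sterile-medium strip and divide by cell density to get S for each flask. The fraction of signal remaining is S(treated)/S(untreated).

No deletion strains are needed for this purpose. Use the propargylglycine as planned, expect nearly blank strips, and read the decrease as reduced H₂S release.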